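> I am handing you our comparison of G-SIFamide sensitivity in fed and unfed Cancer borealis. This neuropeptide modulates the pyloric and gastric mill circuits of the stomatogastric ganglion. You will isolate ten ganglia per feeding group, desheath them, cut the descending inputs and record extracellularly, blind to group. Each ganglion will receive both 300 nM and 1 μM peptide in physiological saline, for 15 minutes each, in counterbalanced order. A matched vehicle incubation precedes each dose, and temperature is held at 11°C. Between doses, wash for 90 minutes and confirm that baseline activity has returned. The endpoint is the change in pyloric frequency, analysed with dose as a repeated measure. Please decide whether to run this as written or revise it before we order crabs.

The first thing I would question in your design is carryover, because a peptide can leave a circuit altered after the bath is exchanged. However, you wash for 90 minutes after a 15-minute exposure and confirm recovery. Desensitisation could persist beneath a normal baseline, but counterbalancing spreads it across doses, and both feeding groups receive the same treatment. That does not justify giving up the repeated measure.

Next is drift after the descending inputs are cut. From general knowledge of this preparation, the pyloric rhythm slows or sometimes stops, and it can change over hours. Your vehicle incubation before each dose supplies a current reference, and an absolute change in frequency remains defined even from a silent baseline. Keeping the inputs would introduce uncontrolled modulators, so cutting them suits the question.

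Could isolation erase the feeding effect? Circulating hormones will wash away, so a difference requiring their continued presence could be missed. But you are comparing the sensitivity of isolated ganglia in identical saline, which tests whether feeding leaves a lasting change in the circuit. Adding haemolymph would answer a different question.

I also considered whether the peptide could recruit gastric mill activity, which interacts with pyloric timing. It could, particularly at the higher dose, but that is part of the ganglion's response, and your endpoint makes no claim about direct action on pacemaker cells. Saturation is similarly unpersuasive as an objection. These concentrations are in the usual working range for bath-applied peptides here, and nothing you describe suggests that both are at ceiling.

Finally, temperature control and blinding remove two substantial sources of bias. Ten ganglia per group may miss a subtle difference, but this is a reasonable sample for detecting a large one, and your analysis respects the pairing of doses within animals.

None of these objections survives as a reason to revise. I am fairly confident that the comparison will be interpretable, although I cannot predict which group will respond more. Order the crabs and run it as written.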